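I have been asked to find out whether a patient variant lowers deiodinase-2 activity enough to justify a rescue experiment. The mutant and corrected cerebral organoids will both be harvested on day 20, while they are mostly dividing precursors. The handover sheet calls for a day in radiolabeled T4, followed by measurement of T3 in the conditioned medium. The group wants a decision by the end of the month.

Both genotypes could look inactive in medium, possibly because precursors retain T3, and I might wrongly cancel the rescue. That mechanism is untested, but sonicates let me check enzyme capacity directly.

I'll sonicate age-matched pools and pilot reactions containing tracer, 2 nM T4 and 20 mem dithiothreitol, adding 10 nM unlabeled T3 so deiodinase-3 spares my product. After 1–3 hours at 37°C, I'll methanol-extract each whole reaction for chromatography. My recommendation will rest on blank-corrected T3 formation per mg protein per hour, measured in the linear range across independent batches.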